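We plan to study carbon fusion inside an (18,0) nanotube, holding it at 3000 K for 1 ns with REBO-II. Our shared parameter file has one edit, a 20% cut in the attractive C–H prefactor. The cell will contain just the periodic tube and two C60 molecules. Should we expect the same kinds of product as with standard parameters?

A large change designed to accelerate a reaction can steer it away from its intended outcome. Multiplying Cas9 target sites, for example, breaks more DNA yet can suppress the repair under study, probably because Cas9 fails to let go.

With hydrocarbon guests, your edit would overshoot, stripping the edge hydrogen that stops ribbons from curling. Those runs need bonds close to 3.8 eV, obtained by moving the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹.

However, that effect requires C–H bonds, and neither fullerenes nor a periodic tube contain hydrogen. The edited term never contributes a force. Expect the same behaviour as standard REBO-II, and use your file as it stands.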